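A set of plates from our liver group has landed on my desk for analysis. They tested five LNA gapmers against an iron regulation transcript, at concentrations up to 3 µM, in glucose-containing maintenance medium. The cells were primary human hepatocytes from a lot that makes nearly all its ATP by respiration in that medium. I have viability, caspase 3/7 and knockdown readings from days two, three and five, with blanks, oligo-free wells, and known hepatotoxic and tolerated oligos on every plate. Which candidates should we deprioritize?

The glucose makes me pause briefly. In a hepatoma line such as Huh-7, it lets cells cover their energy needs through glycolysis, and a gapmer that harms mitochondria can look mild despite good uptake. Replacing glucose with galactose removes that escape. These hepatocytes, though, already get their ATP from respiration in the very medium used for dosing. The dependence that galactose would create is present, so I will analyze the plates as they are.

First, I'll confirm that the oligo-free wells stayed healthy on each day, since primary cells can deteriorate in culture. I'll also check knockdown, treating it only as evidence that the compounds got in.

Second, I'll subtract the blank from every viability and caspase reading, then divide by the blank-subtracted mean of the oligo-free wells from the same plate and day.

Third, I'll compare the hepatotoxic and tolerated controls. Any plate on which they fail to separate cannot support a verdict. I'll use the times that distinguish them best and set my thresholds from their responses. A quiet result on day two won't count as a pass, because cell loss can take longer.

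Fourth, I'll plot each candidate against concentration and deprioritize those whose viability falls or whose caspase signal climbs past the threshold as the dose rises. For a borderline compound, I'll request a repeat with propidium iodide to confirm cell death, adding JC-1 if we want to know whether the mitochondria depolarize.

Finally, I'll report the ranking with its usual limits. Caspase activity in a dish doesn't prove apoptosis in a liver, and human hepatocytes can miss immune-mediated injury and RNA off-targets found only in mice. Candidates that stay clean on valid plates can move to the next stage without a rerun in another sugar.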